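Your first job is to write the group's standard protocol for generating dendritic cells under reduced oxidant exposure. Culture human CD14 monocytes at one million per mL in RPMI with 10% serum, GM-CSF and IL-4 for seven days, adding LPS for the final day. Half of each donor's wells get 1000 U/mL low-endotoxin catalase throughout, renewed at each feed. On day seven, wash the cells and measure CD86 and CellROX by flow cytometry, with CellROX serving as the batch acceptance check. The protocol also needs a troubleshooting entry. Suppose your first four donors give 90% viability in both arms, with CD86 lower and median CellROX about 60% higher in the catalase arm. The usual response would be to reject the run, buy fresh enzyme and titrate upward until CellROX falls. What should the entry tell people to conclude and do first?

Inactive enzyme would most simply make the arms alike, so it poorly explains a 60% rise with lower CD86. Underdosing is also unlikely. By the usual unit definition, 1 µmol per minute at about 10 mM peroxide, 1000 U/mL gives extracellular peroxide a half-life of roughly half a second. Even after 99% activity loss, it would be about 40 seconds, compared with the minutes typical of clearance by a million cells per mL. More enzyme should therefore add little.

That estimate describes removal outside the cells. The level inside also depends on how much oxidant they make, and expecting CellROX to fall assumes that a week of treatment leaves production unchanged. Nothing has tested that assumption. With viability equal and endotoxin low, the drop in CD86 suggests that scavenging has altered the cells themselves.

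No calculation gives the direction or size of their response. Limited experimental evidence in differentiating monocytes indicates that days of catalase can raise the intracellular signal by half or more even as medium peroxide falls. The cells appear to increase their own production, although the oxidant and its source remain uncertain, and other cell types may differ.

The entry should read: “Higher CellROX with lower CD86 and preserved viability is compatible with working catalase. Keep the run, enzyme lot and dose. First compare supernatant peroxide between each donor's arms using Amplex UltraRed and peroxidase, and make a decrease with catalase the acceptance criterion. Report CellROX separately, as a potentially real increase in intracellular oxidants. Do not attribute lower CD86 to oxidant loss without culturing both arms with and without an intracellular antioxidant, such as 20 nM MitoQ. Recovery of CD86 would implicate excess oxidant, whereas a further fall would favor oxidant loss.”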